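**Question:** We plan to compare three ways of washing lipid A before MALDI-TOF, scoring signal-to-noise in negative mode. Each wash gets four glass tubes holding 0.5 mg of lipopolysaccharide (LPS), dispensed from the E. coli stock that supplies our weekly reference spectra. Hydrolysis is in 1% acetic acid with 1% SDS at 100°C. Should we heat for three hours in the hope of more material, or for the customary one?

**Best answer:** You're putting every arm of a comparison through one treatment. That can skew a ranking when the materials have different requirements, because whichever suits the treatment comes out ahead. With LPS, conditions that free lipid A from several strains can leave another strain's largely attached, possibly because its core differs. This is why unfamiliar strains need a cleavage check and, if they resist, gradual escalation confirmed by a second hydrolysis method.

But that bias needs unlike starting materials, and your twelve tubes come from one familiar stock. None of the washes starts at a disadvantage, and extra heating would risk stripping phosphate or acyl chains. Heat all the tubes together for one hour, wash them, and compare the spectra directly.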